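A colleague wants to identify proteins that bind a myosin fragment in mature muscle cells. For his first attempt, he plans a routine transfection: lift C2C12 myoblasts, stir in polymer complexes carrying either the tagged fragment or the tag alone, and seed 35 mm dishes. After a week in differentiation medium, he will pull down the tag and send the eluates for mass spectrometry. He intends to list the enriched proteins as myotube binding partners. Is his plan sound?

A pull-down list reflects how much bait was made and which proteins were present in the cells that made it. To find myotube partners, he needs well-formed myotubes containing plenty of bait.

His transfection puts both at risk. C2C12 cells given a polymer in suspension can express weakly and, judging by appearance, differentiate poorly. Why is unresolved. He could end up with a short list drawn largely from unfused cells, and the tag-only control would not restore the missing partners.

I would have him grow both groups to about 95% confluence and transfect them in place. He should prepare each dish's complexes in 200 µL serum-free DMEM, replace the culture medium with a further 200 µL of serum-free DMEM, and add the complexes to that. Using half of this 400 µL can cost expression, probably because coverage suffers. After exposure and recovery in growth medium, he can differentiate as intended.

He should switch to attached transfection, and submit samples only after confirming fusion and bait expression on day 7.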